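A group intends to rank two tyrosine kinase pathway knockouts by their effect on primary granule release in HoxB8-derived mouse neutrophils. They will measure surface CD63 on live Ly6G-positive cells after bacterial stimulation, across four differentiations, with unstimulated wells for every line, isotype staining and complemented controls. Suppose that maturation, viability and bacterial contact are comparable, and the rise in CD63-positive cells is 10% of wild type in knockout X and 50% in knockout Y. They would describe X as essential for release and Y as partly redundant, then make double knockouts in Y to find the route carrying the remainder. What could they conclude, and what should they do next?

The cytometer counts cells whose surface CD63 exceeds a gate, whereas the words essential and partly redundant concern how much granule release remains. Connecting them requires that the staining be specific, that the defect belong to the deleted gene, and that the number of cells crossing the gate be proportional to the amount released.

Isotypes, live gating and each line's unstimulated wells address nonspecific staining, dead cells and differing baselines. Complementation, provided it rescues, ties the defects to the genes. Comparable maturation and bacterial contact exclude two indirect explanations, and four differentiations guard against a batch accident.

Proportionality has not been shown. A cell just above the gate counts the same as one that has emptied its granules, while one just below counts for nothing. If wild-type cells lie far above the gate, Y could lose nearly all its release and still leave half as many cells positive. If they barely clear it, a moderate reduction in X could remove nine tenths of the positives. Alternatively, half of the usual responders in Y might release normally and the rest not at all. These cases imply very different remainders, and the double knockouts risk pursuing a route that carries little cargo.

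The supported conclusion is that both genes promote CD63 mobilisation under this stimulus, with loss of X reducing the frequency of positive cells more. Neither label follows yet, and even substantial residual release could reflect one weakened pathway instead of a second route.

Before making further knockouts, the group should measure release directly in the existing lines, assaying supernatant myeloperoxidase as a fraction of total cellular content under the same stimulation, with unstimulated release subtracted. If X is near background and Y retains a substantial share, X can be called required under these conditions, and double knockouts in Y become a reasonable test of redundancy. If both are near background, both are required and that search should be dropped. If both retain substantial release, both should be described as partial contributors, and the double knockouts designed on that basis.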